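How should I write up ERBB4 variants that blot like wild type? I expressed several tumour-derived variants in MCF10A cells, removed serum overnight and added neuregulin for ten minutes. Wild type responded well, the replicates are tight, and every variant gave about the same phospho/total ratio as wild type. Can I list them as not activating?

Not yet. Activating variants can match wild type after overnight starvation and a short pulse, however clean the replicates. Write "undetermined: comparable to wild type after acute stimulation; prolonged deprivation not tested". Then measure phosphorylation under the sustained deprivation used to test growth, where hidden differences can emerge.

Sparsely plate early-passage, expression-checked lines in complete medium, including wild type, vector and a known activating variant such as S303F. The next day (day 0), wash and switch to EGF-free medium, keeping 10% serum and the other supplements. Culture each line with and without 50 ng/mL neuregulin-1β, feeding all alike.

On day 8, blot for phospho-ERBB4, total ERBB4 and a loading control. Divide each phospho/total ratio by the wild-type ratio in the same condition, and report total receptor too.

A reproducible excess means activating, ideally backed by increased growth in the same media. Negatives are informative only if S303F separates from wild type. Even then, retest them in a second model, such as IL3-deprived Ba/F3 cells, because variants often score in only one.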